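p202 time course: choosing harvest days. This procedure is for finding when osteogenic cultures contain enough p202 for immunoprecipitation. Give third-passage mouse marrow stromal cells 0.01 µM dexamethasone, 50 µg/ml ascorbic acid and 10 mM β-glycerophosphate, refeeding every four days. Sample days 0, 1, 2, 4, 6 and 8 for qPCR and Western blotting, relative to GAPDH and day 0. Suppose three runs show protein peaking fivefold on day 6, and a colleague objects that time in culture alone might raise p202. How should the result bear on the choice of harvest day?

Your colleague could be right about the cause, since confluence and growth arrest can raise p202, and comparison with day 0 cannot separate these from osteogenic induction. But the protein is available for immunoprecipitation whichever process produced it. Even if time in culture explained the whole rise, the best harvest day under this protocol would be unchanged.

Following the protein from cell to blot, a fall in GAPDH could inflate the ratio, but it would have to fall severalfold at equal protein loading, which is unlikely and would be obvious. The more practical loss comes at extraction. Some p202 is nuclear, so a mild immunoprecipitation buffer may leave behind material that an SDS lysate includes. That could lower yield, but would shift the best day only if solubility changed sharply over time, and nothing here suggests that.

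Harvest on day 6, keeping the same passage, seeding density and day 4 refeed. Check input and pellet in your first pull-down to set the number of dishes, since fivefold is a relative amount. You need time-matched uninduced cultures only if you later claim that osteogenic induction causes the rise.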